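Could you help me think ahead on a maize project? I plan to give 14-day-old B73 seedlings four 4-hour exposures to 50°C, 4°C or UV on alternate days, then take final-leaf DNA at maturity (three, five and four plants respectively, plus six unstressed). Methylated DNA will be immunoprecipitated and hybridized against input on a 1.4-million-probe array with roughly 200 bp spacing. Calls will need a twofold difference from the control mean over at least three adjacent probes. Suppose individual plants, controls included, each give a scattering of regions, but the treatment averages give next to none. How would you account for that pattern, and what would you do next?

Consider what the seedling goes through. Each exposure brings hours of stress signalling and repair, followed by nearly two days of recovery. The cells that will form the final leaf are still in the shoot apex or a tiny primordium. They experience heat and cold, although the surrounding leaves largely shield them from UV. They then divide for weeks without stress, so any methylation change must be copied through those divisions to reach your sample. Transient responses will be gone, which is appropriate if you are asking about lasting memory but limits the conclusion to that.

Could the assay be hiding a substantial lasting effect? Immunoprecipitation is noisy, and your threshold will miss modest shifts, single sites and much CHH variation. However, a switch between heavily methylated and unmethylated states over roughly 600 bp is what this method detects well. Averaging three to five plants should preserve shared changes while reducing noise. Hiding widespread large changes would take a badly failed enrichment, which you can readily check at known methylated and unmethylated loci.

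The likeliest account is that these stresses left few or no large, consistent, persistent methylation changes. The individual regions are a mixture of spontaneous variation between plants and technical noise, as their presence in controls suggests, and they fade on averaging because they occur in different places.

Next, I would compare the number of calls per stressed and control plant, scoring each control against the other five so that it doesn't contribute to its own reference. That tests whether stress increases scattered changes without targeting particular loci. Then check a selection of individual regions, and any shared ones, by targeted bisulfite sequencing. If the rates are similar, report no detectable lasting stress effect at this resolution.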